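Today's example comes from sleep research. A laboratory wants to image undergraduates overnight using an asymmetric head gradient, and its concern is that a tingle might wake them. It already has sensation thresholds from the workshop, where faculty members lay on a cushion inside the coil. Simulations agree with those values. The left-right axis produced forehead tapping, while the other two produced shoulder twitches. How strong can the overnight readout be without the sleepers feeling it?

Most of you would take 20% off the workshop numbers and start scanning. On the left-right axis, that could wake a lot of students. Its scanner threshold can be lower by a third or more, even when the other axes roughly hold up and the simulation agrees with the bench.

Why? First, moving the head toward the feet raises this threshold steeply, by something like 20 mT/m per centimeter. A cushion doesn't tell you where the head was, and because shoulders stop you going farther in, mistakes tend to run outward. Second, thresholds climb with age, most of all on this axis. Professors are poor substitutes for undergraduates.

So measure that axis first, in the scanner. Recruit twenty to thirty people of student age, because individuals differ more than twofold. Put them in the overnight RF coil, as deep as they will ever lie. Take a localizer and measure how far the glabella, the spot between the eyebrows, sits from isocenter.

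At each of several rise times, turn up the amplitude until they feel something, refine in small steps, and ask where they felt it. Repeat two and four centimeters footward.

Now fit the yes-or-no answers, keeping everyone who felt nothing at maximum output:

logit(P) = β0 + β1τ + β2G + Σ(aₖ + bₖτ)φₖ.

Here τ and G are zero-to-peak rise time and amplitude, and the φₖ are mean-centered age and offset. The median is

G50 = −[β0 + β1τ + Σ(aₖ + bₖτ)φₖ]/β2.

Evaluate it for your students at full insertion, and stay well below it, since half would feel that amplitude.

Before pooling with workshop data, match age and position. Divide any leftover gap by your position slope and ask whether that displacement is believable. You can also withdraw sleepers slightly to gain performance, although distortion and lost resolution become limiting past about two centimeters.

Finally, my rough figures come from one coil, and the shares due to position, age, and anatomy are unsettled. Rely on the slope you measure.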